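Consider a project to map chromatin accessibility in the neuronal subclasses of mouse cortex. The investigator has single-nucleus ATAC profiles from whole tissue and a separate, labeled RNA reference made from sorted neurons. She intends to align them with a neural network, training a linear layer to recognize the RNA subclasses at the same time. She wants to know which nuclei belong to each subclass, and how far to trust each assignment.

The reference contains only neurons, whereas whole cortex also contains glia and vascular cells. Any label transferred to those nuclei will be wrong, and in about half of integration methods an RNA classification loss makes such errors more confident. There is usually no clear compensating gain on shared types. GLUE actually loses accuracy, although scDML improves enough to warrant supervision.

The standard procedure is therefore to integrate without labels, using GLUE or bindSC for unpaired data, and assign each nucleus the commonest label among its 30 nearest RNA cells. This does not solve the missing glia, which both methods handle poorly. A preliminary scGCN run, followed by manual annotation of nuclei with diffuse, uncertain predictions, may help set them aside.

Supervision can be evaluated on cortical multiome data with the pairing concealed. Hold the neighbor classifier fixed, train at zero and several positive loss weights across seeds, and calculate mean per-type recall on held-out ATAC nuclei. The investigator should omit the loss unless its advantage exceeds seed variation and it passes a check for overconfidence on non-neuronal nuclei.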